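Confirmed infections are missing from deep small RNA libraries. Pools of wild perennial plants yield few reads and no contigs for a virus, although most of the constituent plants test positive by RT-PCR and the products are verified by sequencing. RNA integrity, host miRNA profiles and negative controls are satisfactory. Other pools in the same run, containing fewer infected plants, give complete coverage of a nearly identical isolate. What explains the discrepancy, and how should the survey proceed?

The likeliest explanation is that these plants are infected but contain little viral siRNA. Small RNA sequencing depends on both virus abundance and host silencing, so a few strongly responding plants can outweigh many quiet infections, and a rich pool cannot set a detection limit for another. Established infections in perennials may persist at low titre, or the virus may be abundant but poorly diced. The controls and nearly identical isolate make library failure and mapping problems unlikely.

To distinguish these, run RT-qPCR on individual plants from both kinds of pool, ideally using the sequenced extracts and a host reference. Much lower viral RNA indicates low titre, whereas comparable levels implicate siRNA production or stability. Inspect the few mapped reads too. A 21 to 22 nucleotide peak on both strands suggests weak silencing, or spillover from the rich libraries, while mixed lengths from one strand suggest degradation products. Neither pattern excludes infection.

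For the survey, test every pool by RT-PCR for every candidate virus, including pools negative by sequencing. Then measure prevalence by RT-qPCR on the individuals in positive pools, with a binomial interval. Report unchecked sequencing negatives as "not detected by small RNA sequencing; number infected undetermined", and never score them as zero. Map reads directly to known viruses instead of requiring contigs. Add rRNA-depleted total RNA sequencing for discovery, since other viruses may be missed in the same way, and fall back on double-stranded RNA enrichment if titres are very low. Deeper small RNA sequencing is usually poor value.

Standardise leaf age and season, and record plant or stand age, because uneven detection could masquerade as an ecological pattern.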